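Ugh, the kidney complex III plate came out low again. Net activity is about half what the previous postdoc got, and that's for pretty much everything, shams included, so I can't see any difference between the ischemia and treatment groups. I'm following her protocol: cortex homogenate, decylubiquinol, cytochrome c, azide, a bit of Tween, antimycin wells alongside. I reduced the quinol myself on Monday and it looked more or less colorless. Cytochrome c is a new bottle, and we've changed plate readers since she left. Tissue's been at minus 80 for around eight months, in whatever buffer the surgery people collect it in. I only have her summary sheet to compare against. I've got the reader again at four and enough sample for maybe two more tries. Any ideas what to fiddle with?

My bet is the new reader. A wider bandwidth flattens the narrow 550 nm peak, and a different path length correction could also halve everything.

Before using any tissue, read your cytochrome c with and without a few grains of dithionite, on the plate and in a narrow-slit cuvette instrument. At 50 µM, expect a difference near 0.95 per cm, or roughly 0.55 in a 200 µL well. If only the plate is low, choose the narrowest bandwidth and rescale your existing data with that calibration. If both are low, the new cytochrome c is weak or already partly reduced, so adjust the concentration or borrow another bottle.

If both pass, make fresh quinol and keep it acidified on ice, since Monday's could have partly oxidized without looking yellow. At four, run just one sham with old and fresh quinol, at full and half protein, with antimycin pairs. Read a few wells immediately and fit the first 30 to 60 seconds. Higher specific activity at half protein means you've been missing the initial rate.

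If nothing helps, try fresh kidney to test storage, and ask what the collection buffer was. Save your last aliquots until a control works. A uniform halving wouldn't itself erase a group difference, so check whether ischemia falls below sham at all.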